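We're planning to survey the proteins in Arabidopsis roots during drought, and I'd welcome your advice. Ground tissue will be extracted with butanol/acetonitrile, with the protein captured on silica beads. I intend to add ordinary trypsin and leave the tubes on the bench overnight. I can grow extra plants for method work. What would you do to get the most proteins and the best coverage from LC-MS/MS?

Use those extra plants to compare your digest with the full rapid protocol, on replicates with equal protein. That means heat-stable trypsin (1:25 enzyme:protein) in its supplier's buffer with TCEP and chloroacetamide, shaken for 60 minutes at 60 °C. Cultured cells on silica give roughly 25–30% more proteins this way, but roots need their own check.

Treat missed cleavages as secondary, because a digest can score better on them while finding fewer proteins. Change over if identifications and coverage improve beyond replicate variation. With comparable depth, choose on time and cost.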